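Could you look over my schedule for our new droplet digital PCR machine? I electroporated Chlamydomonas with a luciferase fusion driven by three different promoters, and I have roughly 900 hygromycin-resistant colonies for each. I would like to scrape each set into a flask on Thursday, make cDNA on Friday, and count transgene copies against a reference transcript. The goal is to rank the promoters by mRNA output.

Friday's counts could make unequal promoters look equivalent. Resistant colonies are often mostly silent, which can dilute the transcript toward background, and droplets do not undo that dilution. Support for this warning is slim and labs differ, so test your plates first.

1. Grow about 160 random colonies per promoter for three days in 200 µL TAP each.
2. Measure luminescence, subtract the parent's value, and divide by chlorophyll fluorescence. Anywhere from under 5% to about 80% may be positive.
3. If most are positive for every promoter, scrape as planned. If few are, choose each promoter's five brightest, widening all screens equally if necessary.
4. Expand these individually, retest them, and combine equal cell numbers for DNase-treated RNA. Replicate with fresh transformations.
5. Divide transgene copies by reference copies, then by the control promoter's ratio. Confirm that counts clearly exceed parental and no-reverse-transcriptase controls and follow luminescence.

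Label the ranking as one of top expressers. Give the percentage positive separately, along with luciferase activity from the remaining colonies scraped together.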